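Resazurin is meant to estimate cell number from the dye that living cells convert. Anti-androgens can increase its signal in hormone-deprived prostate cancer monolayers without adding any cells, apparently by increasing conversion per cell, so inhibitors resemble stimulants.

Similarly, two products controlled by the fly gene regulator Yorkie serve to gauge its activity. Overactive growth signalling depresses both, possibly through a death-promoting response, without detectably inhibiting Yorkie. In each case, treatment changes how much signal a given input yields.

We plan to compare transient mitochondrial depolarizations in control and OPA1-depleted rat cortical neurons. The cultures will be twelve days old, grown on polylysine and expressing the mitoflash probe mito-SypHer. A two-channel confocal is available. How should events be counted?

Our probe also depends on a yield that treatment might shift. Depolarizations are the input, like cell number or Yorkie activity, and matrix pH flashes are the output. In fibroblasts, OPA1 loss can almost erase flashes while sparing depolarizations, so flash counts might falsely make these neurons seem quiet. Results elsewhere are mixed, and neurons must be checked directly.

1. Find a TMRM concentration that reveals events in both groups, trying 4–20 nM first.
2. Film TMRM with SypHer in every cell, at one frame per second or faster.
3. List sudden, reversible TMRM drops before viewing SypHer.
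4. Mark those with a simultaneous SypHer rise in the same region.
5. From 60–200 drops per condition, across at least three cultures, report drops per minute and the fraction with flashes.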